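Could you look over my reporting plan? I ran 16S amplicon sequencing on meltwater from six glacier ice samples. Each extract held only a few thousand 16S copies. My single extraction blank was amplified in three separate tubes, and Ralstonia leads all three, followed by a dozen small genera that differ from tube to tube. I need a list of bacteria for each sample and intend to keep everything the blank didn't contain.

Those small genera differ between tubes filled from the same extract. Minor reagent contaminants occur at about one copy per PCR or fewer, so chance decides which reactions receive them. Your ice reactions will have received some that your blanks missed, and you would report those as glacier bacteria.

Ralstonia reaches every tube, which gives you a benchmark.

1. Discard clusters under about 50 reads.
2. List each blank's five leading contaminants.
3. In each ice sample, find the most abundant of these. Its share of that sample is C.
4. Accept taxa above C, even if the blanks contain traces of them.
5. Call taxa between 0.2 × C and C likely, provided no blank contains them.
6. Omit everything lower, since it cannot be distinguished from background.

If a sample lacks the dominant contaminants, amplify it in replicate and keep only recurring taxa that the controls don't explain. The factor 0.2 rests on limited evidence, so check it with a diluted, staggered mock community. Contamination during drilling needs separate controls.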